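Can a label change what it reports? Chemists use two dyes to watch peptide building blocks mingle in fibers, yet the apparent mingling can depend on which block wears which dye. Each dye probably alters its wearer's interactions differently. A label's cost, in other words, can vary with its circumstances.

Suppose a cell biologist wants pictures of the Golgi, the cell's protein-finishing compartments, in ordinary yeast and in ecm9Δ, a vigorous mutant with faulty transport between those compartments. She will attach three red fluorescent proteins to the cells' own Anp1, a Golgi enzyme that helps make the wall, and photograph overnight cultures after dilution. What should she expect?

She too is trusting a label to be equally harmless in different settings, although an added burden matters most where there is least slack. Her settings are the two strains. The tag probably hampers Anp1 slightly, so ordinary yeast should glow while the tagged mutant may never appear.

Swapping colours would not help with a second difficulty. Anp1 and its equally tag-sensitive partner Mnn9 are depleted from this mutant's Golgi, so even a surviving strain could seem to have lost compartments.

She should label a protein outside the troubled pathway, preferably one that the mutant already accepts tagged. Yol107w with three green fluorescent proteins on its tail is the place to start. Before counting spots, she should check that it overlaps Anp1 in ordinary yeast, and measure both whole-cell and spot brightness in each strain.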